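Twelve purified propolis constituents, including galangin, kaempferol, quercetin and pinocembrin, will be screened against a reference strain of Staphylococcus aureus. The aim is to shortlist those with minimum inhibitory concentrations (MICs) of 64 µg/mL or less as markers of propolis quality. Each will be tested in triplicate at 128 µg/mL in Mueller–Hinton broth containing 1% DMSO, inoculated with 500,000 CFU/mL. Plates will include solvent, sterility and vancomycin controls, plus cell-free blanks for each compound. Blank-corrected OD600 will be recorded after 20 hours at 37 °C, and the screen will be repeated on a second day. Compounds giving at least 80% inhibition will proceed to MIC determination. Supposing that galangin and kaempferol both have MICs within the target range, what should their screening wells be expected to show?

A screening concentration of 128 µg/mL is at least twice the MIC of either compound, so both should suppress growth, provided that adding more compound delivers at least as much to the bacteria. The inoculum and incubation are conventional, and 1% DMSO is well tolerated and has its own control. Yellow colour matters little, since these flavonols absorb mainly below 450 nm and the blanks cover any remainder.

Solubility is harder to dismiss. Galangin and kaempferol are flat molecules that pack into stable crystals and dissolve poorly in water. The screening dose is roughly 450 to 470 µM, probably more than neutral broth with so little DMSO can hold for 20 hours. Precipitate scatters light, and the blanks correct for that only if it forms and settles similarly with and without cells.

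More seriously, no subtraction restores compound that has left solution. If the dissolved concentration simply levels off above what inhibition requires, the wells will still pass. But a poorly soluble compound diluted from DMSO can owe its activity to supersaturation. A well at 32 or 64 µg/mL may stay supersaturated overnight, while one at 128 µg/mL crystallises sooner and falls towards the solubility limit. Surviving bacteria could then grow at the higher dose despite being inhibited at the lower one, though such regrowth has been seen in some laboratories and not in others.

Growth to just over a fifth of the control density would exclude a compound that meets the stated target. Triplicates and a second day could reproduce that failure faithfully, and vancomycin would behave normally. Because only hits proceed to a dilution series, the mistake would never be discovered.

The wells should therefore be expected to contain some precipitate, and they may show substantial growth despite qualifying MICs. Precipitation is likely, whereas the loss of inhibition is uncertain because it depends on crystallisation rates in this broth. With only twelve compounds, that gamble saves little work. The screen should include 16, 32 and 64 µg/mL with matching blanks, and advance any compound reaching 80% inhibition at any concentration.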